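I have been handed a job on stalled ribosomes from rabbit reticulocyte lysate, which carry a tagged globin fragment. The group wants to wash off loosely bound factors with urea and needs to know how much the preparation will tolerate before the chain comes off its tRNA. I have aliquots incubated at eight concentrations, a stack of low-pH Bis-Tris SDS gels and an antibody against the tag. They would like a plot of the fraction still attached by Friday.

The usual approach is to box the peptidyl-tRNA in the urea-free lane, copy that box across and count anything lower as damage. That assumes SDS wipes out a sample's history. But peptidyl-tRNA can migrate faster after exposure to intermediate urea concentrations, so I could report a loss where the band has only slipped beneath my box.

I will therefore split each aliquot after incubation, digest half with RNase A and load the halves side by side. The digests will mark where free chain runs. If they are level, any dip in the undigested lanes depends on the tRNA, and I should not call it clipping or unfolding. If they are uneven, I need to examine digestion, proteolysis and the gel itself.

Then I will box each lane separately and calculate attached/(attached + free) within the linear range, counting the lowered band as attached.

The evidence comes from a single protein system, so my own lanes must show whether globin complexes behave this way. I also need a separate check of ribosome integrity, since an intact peptidyl-tRNA does not establish it.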